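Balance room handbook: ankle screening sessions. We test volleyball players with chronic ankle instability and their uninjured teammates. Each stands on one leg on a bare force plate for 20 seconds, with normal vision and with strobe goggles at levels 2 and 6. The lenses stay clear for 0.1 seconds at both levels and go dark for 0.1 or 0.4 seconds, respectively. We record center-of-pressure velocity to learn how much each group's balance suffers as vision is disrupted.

The clear interval never changes, so level 6 blocks more vision but also flickers more slowly. The level numbers therefore do not rank difficulty.

1. Calculate occluded fraction as opaque / (clear + opaque) and frequency as 1 / (clear + opaque), using seconds. Level 2 gives 50% at 5 Hz, and level 6 gives 80% at 2 Hz. Code them as categories, because a single slope would mix both changes.

2. Write down realistic predictions. Expect healthy players' velocity to rise by roughly half at either level. Injured players may sway as much or more at level 2, which may separate the groups better. Testing only level 6 could therefore hide a deficit. Evidence for this reversal is thin, so check it in our own data, and do not extend either prediction to milder occlusion or hopping.

3. Pilot several levels alongside eyes-open and eyes-closed stance if you need graded difficulty. To identify the cause of a difference, vary frequency and occlusion independently or use flicker-free dimming. Softer foam grades difficulty more dependably, but test every level on every surface if you want to attribute effects to vision.

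4. Counterbalance level order within each group. Otherwise, practice can make the later level look easier.

5. Choose total or mediolateral velocity in advance, since sway area and anteroposterior velocity may miss the group pattern. Calculate percent change as 100 × (condition − baseline) / baseline. Test the group-by-setting interaction two-sided before pooling, because averaging can dilute a difference confined to one level.

6. Confirm that difficulty rose within each group before writing "low" and "high" in a report. Inspect raw velocities, order effects and failed trials, since retries give unsteady players extra practice and fatigue.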